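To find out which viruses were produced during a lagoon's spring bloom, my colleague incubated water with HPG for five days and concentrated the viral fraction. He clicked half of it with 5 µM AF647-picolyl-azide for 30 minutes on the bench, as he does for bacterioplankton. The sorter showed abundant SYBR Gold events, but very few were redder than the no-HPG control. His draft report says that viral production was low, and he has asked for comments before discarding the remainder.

The run does not yet support that conclusion. A virion carries so little label that it can be newly made and still be indistinguishable from noise, even with chemistry that works well on cells.

He should keep the remainder and repeat the reaction with much more time, much less dye and no oxygen. After bubbling buffers and reagents with argon, he should prepare about 250 µL containing the particles, 0.1 µM dye, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM sodium ascorbate. The tube should stay closed and dark, with minimal headspace, for six hours at room temperature. The control needs identical handling.

He may worry that waiting will increase background and ruin the DNA. Under these conditions, however, particles can become brighter against a lower background and still be amplified and sequenced. Why background falls is unknown, and successful sequencing does not prove that genomes are undamaged.

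I would also run 30-minute portions of both concentrates and compare separation at fixed instrument settings before saying anything about production.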